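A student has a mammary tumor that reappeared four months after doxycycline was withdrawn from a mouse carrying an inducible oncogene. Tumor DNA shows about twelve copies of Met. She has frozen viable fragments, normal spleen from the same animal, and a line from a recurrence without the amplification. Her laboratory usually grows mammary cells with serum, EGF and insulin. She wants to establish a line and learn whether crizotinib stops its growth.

**1. How should she start the culture, and why?**

She should include Met's ligand, hepatocyte growth factor (HGF), on the first day. Extra receptors may still need the ligand that stroma supplied, and her usual supplements may not replace it. Without it, the culture could stall or be overrun by non-amplified cells.

She plates digested fragments in doxycycline-free DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF, 5 µg/mL insulin and 250 ng/mL recombinant HGF. A smaller dish gets everything except HGF.

**2. What must she do before testing the drug?**

She measures Met copy number by qPCR in the tumor and early passages, normalizing to a reference gene and the spleen. Falling values suggest overgrowth or amplicon loss. After freezing stocks, she lowers HGF to the smallest dose that maintains both growth and amplification, since 250 ng/mL is only a workable starting point.

Support for the HGF requirement is limited, and findings differ among laboratories. Deriving cells in HGF may also favor dependence, so she should check how her unsupplemented dish fares. A line that proves ligand-independent needs no HGF, and adding it may weaken the drug response.

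**3. How can she tell resistance from a lack of growth?**

She counts both lines at the start and after three days in vehicle, HGF, 500 nM crizotinib, or HGF with crizotinib. Doublings equal log2(final count/starting count). Each drug condition is compared with vehicle at the same HGF concentration.

Ligand-dependent cells should grow well only with HGF and lose that gain under drug. Met-independent cells should grow similarly throughout. Drug-sensitive growth without HGF suggests constitutive or autocrine signaling. If a vehicle control did not grow, that comparison cannot establish resistance, because there was no growth to inhibit. Finally, she confirms that HGF raises phospho-Met and crizotinib lowers it.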